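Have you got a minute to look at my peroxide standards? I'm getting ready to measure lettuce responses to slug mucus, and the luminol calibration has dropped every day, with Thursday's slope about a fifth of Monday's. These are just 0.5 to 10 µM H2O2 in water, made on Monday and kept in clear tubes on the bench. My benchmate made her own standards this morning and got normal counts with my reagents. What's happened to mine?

Your standards have almost certainly decomposed. Micromolar H2O2 doesn't keep for days on the bench, because traces of metal and microbial contamination break it down, helped along by light and warmth. Your benchmate's normal counts with your reagents show that the detection chemistry is fine.

Make a fresh series and read it beside Monday's tubes, and hers too if it's still the same day. If your slope comes back, that settles it. If your fresh set is also low, make one from her stock in your water and another from your stock in her water to see which needs replacing.

For future runs, I'd do the following:

- Keep the concentrated stock in its original bottle in the fridge, and pour a little out to pipette from so that you don't contaminate it.
- Check its strength occasionally. A 30% stock is about 9.8 M, and a 1:1000 dilution should read roughly 0.43 at 240 nm in a 1 cm quartz cuvette, using an extinction coefficient of 43.6 per molar per centimetre.
- Dilute on the day in ultrapure water, going through 10 mM and 100 µM intermediates. Make the 0.5 to 10 µM standards last, keep them dark, and use them within an hour or two.
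- Put a curve and a blank on every plate, with the same delay between adding reagent and reading, since the light output changes quickly.

Don't use the Tuesday to Thursday curves to quantify anything, as they would overestimate peroxide, by about fivefold in Thursday's case.

Before you start on the lettuce, spike 5 µM fresh peroxide into your working dilution of slug mucus and compare it with the same spike in water. Mucus may consume peroxide or dampen the light, which could hide a real plant response. If recovery is poor, dilute the mucus further or add it to the standards just before reading. Include a well of mucus without leaf tissue as well, to catch any signal of its own.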